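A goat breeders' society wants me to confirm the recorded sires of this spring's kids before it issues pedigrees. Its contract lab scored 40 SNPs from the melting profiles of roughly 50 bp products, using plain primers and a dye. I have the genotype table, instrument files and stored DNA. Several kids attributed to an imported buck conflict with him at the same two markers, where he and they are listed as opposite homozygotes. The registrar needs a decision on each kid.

Opposite homozygotes count against paternity only if both really are homozygous. This buck could have passed on a chromosome that one of the primers fits badly. Its allele would lag in PCR in both father and kid, and each would resemble a homozygote for his or her other allele. Counting conflicts could then reject a true sire.

So I'll open the normalised and derivative traces first, looking for a second heterozygote pattern with a reduced early shoulder. I'll rerun the conflicting animals and suspend those calls. Then I'll sequence around 500 bp with primers placed outside each assay, taking the buck, the disputed kids, a clear heterozygote and a reference homozygote. Clean traces won't exempt them, as an allele can vanish entirely.

I mustn't wave away a difference at a primer's 5' end. The evidence there is slim, but weaker initial binding may be enough, and the reads will reveal the true genotypes.

Where a binding site varies, I'll retire that assay and retype everyone with a validated replacement. Only conflicts that survive will count against the buck.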